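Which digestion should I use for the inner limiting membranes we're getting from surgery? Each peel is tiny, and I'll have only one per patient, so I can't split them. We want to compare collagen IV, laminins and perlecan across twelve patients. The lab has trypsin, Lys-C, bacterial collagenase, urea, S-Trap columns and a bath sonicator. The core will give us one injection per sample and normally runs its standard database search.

Use collagenase, then Lys-C and trypsin, keeping everything in one low-binding tube. Collagenase helps dissolve the membrane, and collagen IV should stay prominent in a standard search, probably through its surviving NC1 domains. S-Traps risk losing undissolved membrane.

- Rinse the peel, bath-sonicate ten minutes in 10 µL PBS, and add collagenase for 24 hours at 37 °C.

- Dry, add 10 µL fresh 8 M urea in 100 mM ammonium bicarbonate, reduce with 10 mM DTT for an hour at 37 °C, then alkylate with 25 mM iodoacetamide.

- Dilute to 4 M urea for 100 ng of Lys-C for three hours, then below 2 M for 100 ng of trypsin overnight.

- Acidify and desalt on a StageTip.

Ask the core to add variable hydroxyproline and hydroxylysine, or quantify collagen IV from NC1 peptides. Tiny peels may behave differently, so rehearse on animal membrane or surplus lens capsule, titrating collagenase down from 250 U/mL so it doesn't swamp them. Check for complete dissolution and strong collagen IV, with α1:α2 near 2:1 if those chains predominate, then process all twelve together.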